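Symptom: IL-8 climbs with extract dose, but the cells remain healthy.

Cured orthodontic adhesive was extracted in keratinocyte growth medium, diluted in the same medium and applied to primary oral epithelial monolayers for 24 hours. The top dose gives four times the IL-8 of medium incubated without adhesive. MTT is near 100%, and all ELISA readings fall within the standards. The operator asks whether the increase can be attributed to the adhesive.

Diagnosis: This pattern deserves a second look when an extract is carried in artificial saliva. Even a recipe containing only salts can raise IL-8 many times over in oral monolayers without reducing viability. Adding more extract then adds more of an active vehicle, and blank saliva must be titrated before the product can be judged.

Here, the adhesive was extracted and diluted in the cells' own growth medium. No well received saliva, and the incubated medium control already matches the vehicle at every dose. The ordinary reading is right: the adhesive extract increased IL-8 release.

Action: Divide the concentration at each dose by that of the incubated control from the same experiment. Summarize these ratios across independent experiments, and report them with the absolute concentrations and viability. Normal MTT is compatible with the finding, because living cells can secrete cytokines at doses well below those that kill them. Check the positive control as usual, and repeat with other donors before generalizing. There is no need for a saliva titration or a different model.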